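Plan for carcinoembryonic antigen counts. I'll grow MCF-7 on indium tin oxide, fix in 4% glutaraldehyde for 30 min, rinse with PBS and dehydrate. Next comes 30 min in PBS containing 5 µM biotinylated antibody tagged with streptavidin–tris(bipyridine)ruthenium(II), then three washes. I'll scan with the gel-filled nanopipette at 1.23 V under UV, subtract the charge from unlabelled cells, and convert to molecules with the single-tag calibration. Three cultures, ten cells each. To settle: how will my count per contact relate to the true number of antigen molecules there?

My subtraction removes whatever charge labelled and unlabelled cells share, such as charging current and UV-driven background from the cell and electrode. But the unlabelled cells never meet ruthenium, so any tag retained away from the antigen survives the subtraction and gets counted. Would there be enough to matter?

With a blocked surface and dilute antibody, perhaps not. Here, though, I fix in 4% glutaraldehyde and only rinse. That leaves tethered aldehyde groups, which can couple to lysines on both antibody and streptavidin. I have no quench or protein block, and 5 µM antibody is about 750 µg/mL, roughly a hundred times a typical staining concentration. Three washes won't reliably remove covalently captured conjugate. To spoil the count, this binding need only be comparable to the specific binding, and with MCF-7's modest antigen expression it could well be larger.

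Does the calibration rescue me? It gives charge per tag, whereas I want antigens. An antibody may carry several biotins and hence several streptavidins, each potentially bearing several ruthenium complexes. Unless my calibration unit is the whole conjugate, that could inflate the count severalfold.

Pulling the other way, strong fixation and dehydration can mask epitopes. That loss could be substantial, but I have no reason to expect it to balance the sticking, and it makes the remaining signal even less specific.

So I expect my count per contact to overestimate the antigen, with apparent molecules even where there are none, and no fixed correction factor. I'd fix more gently, quench with glycine or borohydride, block with BSA, and titrate the antibody down to tens of nanomolar. I'd then subtract an identically tagged isotype control, check antigen-negative cells, and calibrate per conjugate. Even then, I'd be counting accessible antigen rather than every molecule present.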